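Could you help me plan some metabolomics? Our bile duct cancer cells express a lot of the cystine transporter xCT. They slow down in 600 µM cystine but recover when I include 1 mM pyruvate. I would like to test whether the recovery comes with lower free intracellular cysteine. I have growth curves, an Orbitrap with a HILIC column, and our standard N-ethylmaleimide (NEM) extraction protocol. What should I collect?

The usual choice would be to compare Cys–NEM, but that could miss your effect entirely. Pyruvate sequesters cysteine as the thiazolidine 2MTDC, and even mild capping reverses the binding, so you would measure free and bound cysteine together.

Make plain 80% methanol extracts your primary samples. In them, measure 1DC and 3GC, which form irreversibly when cysteine meets triose phosphates inside the cell. Both appear at [M−H]⁻ 192.0336. Confirm their retention and fragmentation with labelled standards, reconstitute in proportion to cell volume, and compare analyte-to-standard ratios with and without pyruvate.

Keep an aliquot free of NEM-quenched standards for 2MTDC ([M−H]⁻ 190.0180), and use parallel NEM wells for total available cysteine. Sequestration predicts less of both conjugates, more 2MTDC and no loss of Cys–NEM.

Also collect spent medium to check export, and measure triose phosphates, which pyruvate might shift. Because the evidence is indirect and covers few cell lines, include a 50–800 µM cystine series and 0.5 µM erastin, which should raise and lower the conjugates respectively. Report relative changes only.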